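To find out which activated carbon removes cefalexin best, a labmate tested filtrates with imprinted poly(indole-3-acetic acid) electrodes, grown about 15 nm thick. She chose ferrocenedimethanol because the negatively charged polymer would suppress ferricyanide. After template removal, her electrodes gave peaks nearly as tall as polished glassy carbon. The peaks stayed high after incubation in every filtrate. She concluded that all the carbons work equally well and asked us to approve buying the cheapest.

The purchase should wait, because these electrodes might give the same answer for untreated water. Once extracted, such a thin film barely restricts ferrocenedimethanol, and refilling its sites has little effect. The suppression that led her to reject ferricyanide is the reason to use it, since binding shows up only through a probe that the emptied film still restricts.

She should prepare new imprinted and non-imprinted films, try extraction for 30 minutes in stirred 0.1 M NaOH, and read I₀ in 10 mM ferricyanide in pH 7.4 phosphate buffer. That peak should have reappeared substantially while staying distinctly below the polished value. Next she should rinse, incubate in stirred, probe-free solution for about 30 minutes, rinse the same way and read I.

Using a fresh film each time, she can calibrate (I₀ − I)/I₀ against log concentration, starting with 10–1000 nM. The control needs its own curve, as much of the response may be nonspecific. She should then measure the feed, filtrates, blanks and spiked filtrates, and compare carbons by the fraction of cefalexin removed.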